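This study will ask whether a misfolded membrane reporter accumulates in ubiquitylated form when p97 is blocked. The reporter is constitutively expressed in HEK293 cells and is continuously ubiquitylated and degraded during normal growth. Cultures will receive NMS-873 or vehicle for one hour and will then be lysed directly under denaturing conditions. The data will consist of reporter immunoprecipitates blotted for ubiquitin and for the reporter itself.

We will analyze this as a standard conjugate accumulation experiment. Prior inhibition of p97 or the proteasome becomes a concern when cells must afterward mount a rapid burst of ubiquitylation. Free ubiquitin is then probably scarce, and a target can carry less ubiquitin even as it collects on chromatin. Our reporter is modified continuously, and no stimulus follows the drug, so there is no later burst to lose. The one-hour incubation will stay as designed.

We will quantify the smear above the unmodified reporter on unsaturated exposures, subtract background, and divide by recovered reporter. Each ratio will be normalized to vehicle from the same experiment. Cells lacking the reporter will establish the nonspecific signal. We will summarize log ratios across independent experiments and report the fold change with its confidence interval.

An increase will be read as accumulation of conjugates normally cleared through p97. Experience with these inhibitors is mixed across laboratories, so the analyst should confirm enrichment over vehicle in the first run.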